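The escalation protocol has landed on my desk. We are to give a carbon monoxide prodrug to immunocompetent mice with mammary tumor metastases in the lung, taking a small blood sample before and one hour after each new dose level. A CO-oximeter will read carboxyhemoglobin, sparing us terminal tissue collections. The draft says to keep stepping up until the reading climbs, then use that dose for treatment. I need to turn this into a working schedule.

My concern is the stopping rule. With intravenous CO-116 in immunocompetent mice, breast cancer metastases can grow more slowly without a clear rise in either one-hour lung CO or blood carboxyhemoglobin. Background CO made by the body is the likely mask. Using each mouse as its own baseline may help, but I'd have to check that with our compound and instrument. As drafted, we could climb straight past an effective dose.

Tumor response looks like my best guide, so I'll replace the ladder with parallel groups of about six, each dose paired with its CO-depleted product. We'll monitor weight and image weekly for three weeks. I'll fit ln(signal) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations clustered by mouse. The oximeter readings can count as support if they follow response across doses.

I'm writing in the rule before we start: we take the lowest tolerated dose with a meaningful effect and a 95% interval for d entirely below zero, confirm it histologically, and advance it even if carboxyhemoglobin never moves.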